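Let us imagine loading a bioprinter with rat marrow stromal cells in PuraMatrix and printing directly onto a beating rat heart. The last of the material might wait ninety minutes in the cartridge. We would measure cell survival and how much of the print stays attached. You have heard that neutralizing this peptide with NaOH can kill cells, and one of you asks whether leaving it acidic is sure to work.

It is the right starting point, but ninety minutes takes us past what we can count on.

Here is what we know. At 0.8–1.0%, unneutralized gel keeps these marrow cells alive for an hour, and it works as a coating on rat hearts. Neutralizing with NaOH increases death within ten minutes in rat fetal membrane cells, so do not presume marrow cells are exempt. And if you are tempted by the sonicated, centrifuged neutral gel because cells tolerate it, remember that hardly any is left on a beating heart after an hour.

So put your acidic peptide in sucrose, and mix it equally with cells in Hanks' balanced salt solution to land in that range. The salt starts gelation, which means your printer may be pushing cells through set gel. Shear is one possible explanation for the deaths after neutralization, so take your samples from the nozzle.

Stain for dead cells against saline at ten and ninety minutes, then confirm that labeled, printed cells remain on a living heart after an hour. Until those checks pass, make small acidic batches and apply them promptly by pipette.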